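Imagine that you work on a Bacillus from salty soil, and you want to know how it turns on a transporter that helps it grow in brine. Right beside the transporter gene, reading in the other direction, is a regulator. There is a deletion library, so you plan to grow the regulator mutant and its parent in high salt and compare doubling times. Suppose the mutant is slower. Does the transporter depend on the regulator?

Draw the two genes as arrows pointing apart. Now cover the regulator with your hand, and let your hand slip across the gap onto the tail of the other arrow. You have just removed the transporter's promoter and start codon. That cell could grow slowly in salt even if the regulator had nothing to do with transport, and it would do so every time you repeated the experiment.

We know of such a deletion in E. coli, where the Keio yqhC knockout takes away the start of yqhD. One locus doesn't tell us how often it happens, but it gives you a reason to check your Bacillus.

So find out where the hand really lies. Sequence outward from both ends of the cassette, place the junctions on the parent genome, and look at both strands. If the neighbors and their control regions survive, compare as planned, controlling for the cassette. If the gap reaches the transporter or its control region, report both as disrupted. Then make a shorter deletion inside the regulator, verify its junctions, and let that strain answer your question.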